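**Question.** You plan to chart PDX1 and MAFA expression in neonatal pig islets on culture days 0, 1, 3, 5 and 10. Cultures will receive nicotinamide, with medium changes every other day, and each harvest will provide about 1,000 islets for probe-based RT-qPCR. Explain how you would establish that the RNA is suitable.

**Model answer.** Sample age is the variable under study, but it may also determine sample damage. A check that measures damage indirectly can conceal this, because its signal may persist after the material has deteriorated.

Early islet RNA is often fragmented, probably by RNase from acinar cells that are mostly gone by day 3. The fragments may still bind an integrity dye. Unrecognized template loss would then exaggerate any rise in PDX1 and MAFA.

I would therefore not rely on Qubit RNA IQ without validating it against electrophoresis. Limited evidence indicates that it can approve badly degraded, poorly amplifying RNA. I would presume days 0 and 1 degraded, expecting RNA integrity numbers (RIN) of roughly 2 to 3, and measure RIN on every sample before reverse transcription. Values should be similar across days and preferably at least 7, with those under 5 excluded. If the early harvests fail entirely, my chart would start at day 3.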